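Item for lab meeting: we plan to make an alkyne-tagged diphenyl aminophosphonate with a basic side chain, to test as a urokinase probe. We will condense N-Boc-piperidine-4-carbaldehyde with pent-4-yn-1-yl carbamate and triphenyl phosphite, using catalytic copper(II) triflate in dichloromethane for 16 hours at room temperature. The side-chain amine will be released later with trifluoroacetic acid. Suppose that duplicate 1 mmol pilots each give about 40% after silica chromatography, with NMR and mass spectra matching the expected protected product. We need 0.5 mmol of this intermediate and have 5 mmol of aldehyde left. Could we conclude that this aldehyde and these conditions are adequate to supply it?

I need 0.5 mmol of the protected intermediate. Two 1 mmol pilots at about 40% have given roughly 0.8 mmol between them, so if I kept the material, I already have enough. The remaining 5 mmol of aldehyde would give about 2 mmol more, and would meet the target even at a 10% yield.

That assumes the isolated material is the right compound, that its weight is mostly product, and that I can make it again. Copper triflate could release enough acid to remove some Boc, and copper could couple the terminal alkyne. But Boc loss or dimerisation would change both the mass and the NMR spectrum, and both match the intended product. Whatever those side reactions cost is already counted in the 40%.

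The weight is the softest point. This condensation releases phenol, which can follow the product through silica along with phosphite-derived material, and a gummy phosphonate can hold solvent. Could that turn an apparent surplus into a shortage? For 0.8 mmol to be less than 0.5 mmol, nearly 40% of the weight would have to be something else. With a product of about 550 g/mol, that means several equivalents of phenol or solvent, which would be conspicuous in the proton spectrum. Matching spectra rule out contamination on that scale.

Scale-up could alter mixing or the effect of moisture, but I have no need to scale up, since I can simply repeat the 1 mmol reaction that has worked twice. The later deprotection, and whether a piperidine side chain suits urokinase's preference for arginine, bear on the eventual probe and have no effect on the supply of this intermediate.

I see no appreciable risk of running short. The aldehyde and conditions are adequate, so I would pool the pilot batches and carry on, repeating the same reaction only if that material has been used.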